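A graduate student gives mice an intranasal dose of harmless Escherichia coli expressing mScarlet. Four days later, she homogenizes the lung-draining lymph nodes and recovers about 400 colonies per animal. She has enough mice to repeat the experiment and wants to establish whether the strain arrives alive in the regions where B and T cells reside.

A dissected node includes a capsule and attached lymphatic vessels, and homogenizing it mixes bacteria from those structures with any from the interior.

**Question 1. What do her 400 colonies establish?**

They show that viable bacteria reached the node or something attached to it. Peripheral bacteria alone can give hundreds to a thousand colonies, and cleaning the node is unlikely to remove them all. The evidence for that range is narrow, so she cannot use it as a cutoff and must locate her own strain.

**Question 2. How should she run the repeat?**

She should assign some mice to culture and others to microscopy, leaving the latter's nodes untrimmed. These spend 24 hours in 4% paraformaldehyde and 24 hours in 30% sucrose, both at 4°C. She then freezes them in embedding medium and cuts 10 µm longitudinal sections at several depths.

Imaging a fraction f of tissue holding N bacteria gives about N × f sightings, and the chance of none is exp(−N × f). At f = 0.005, she expects two and sees none about 14% of the time, or more often if they cluster. At f = 0.1, she expects 40. Sparser loads may demand the entire node.

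She stains with anti-B220, anti-CD3 and DAPI in colors distinct from mScarlet. Most importantly, she tiles whole sections at about 40×, borders included, and assigns every intact bacterium to surrounding tissue, capsule or subcapsular sinus, B-cell zone or T-cell zone. Mice given unlabeled bacteria reveal background, while colonies grown without selection reveal reporter loss. An antibacterial antibody can confirm identity, though it also labels debris.

**Question 3. Which outcome supports her claim?**

She reports each mouse's four counts and the fraction in lymphoid tissue. Positive cultures plus intact bacteria in B-cell or T-cell zones support live delivery, although fluorescence cannot certify any single cell as alive. Exclusively peripheral bacteria leave entry unproven. Either conclusion holds only for day 4.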